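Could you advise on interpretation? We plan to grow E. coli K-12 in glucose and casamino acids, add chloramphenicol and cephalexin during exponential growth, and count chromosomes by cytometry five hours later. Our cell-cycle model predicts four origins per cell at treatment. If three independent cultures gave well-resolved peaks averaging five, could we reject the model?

Your prediction concerns one instant, while your measurement comes from cells that have remained biochemically active long afterwards. Unless the relevant process stops promptly, its later products get attributed to that instant. Immunologists encounter this with chilled cattle blood, where white cells keep entering programmed death and make a healthy animal's sample look poor.

In your tubes, the continuing process could be replication initiation. Each cell that fires late doubles its final chromosome count, so you could obtain five from a true mean of four and discard a sound model.

Chloramphenicol stops translation very quickly, but can be slower than rifampicin to stop initiation, probably because it leaves transcription going. The resulting excess can be about as large as your supposed discrepancy, and neither good peaks nor five hours of incubation excludes it. Five would be an upper bound.

Results differ between groups, so check this instead of applying a correction. Split each culture between chloramphenicol (200 µg/ml) and rifampicin (300 µg/ml), both with cephalexin (36 µg/ml). The ratio of the means estimates your excess, and the rifampicin mean is the one to test the model against.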